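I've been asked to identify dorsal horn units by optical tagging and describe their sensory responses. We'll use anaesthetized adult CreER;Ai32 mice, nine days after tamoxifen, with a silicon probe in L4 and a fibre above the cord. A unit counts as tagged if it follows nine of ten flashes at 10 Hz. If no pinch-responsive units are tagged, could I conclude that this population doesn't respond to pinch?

Membership here is decided by a performance test. Whenever passing depends on the amount of a freshly induced protein, true members that have too little get filed with the outsiders. A labelled neuron could fire vigorously to pinch, ignore my flashes, and be counted as some other cell type. I'd then deny the population a response that it really has.

Nine days is close to the stage at which one inducible Ai32 line gives only tiny depolarizations. That line needs about three weeks, probably to amass enough opsin. The 10 Hz rule could exclude members too. With constitutive expression, Nts-Cre cells in unsliced cord often fail at 2 Hz, although calretinin and parvalbumin cells in slices follow 10 Hz under different light. The reason is untested, so I can't predict which mine will resemble.

I'll ask for at least three weeks between induction and recording. Then I'll record from visually identified cells in intact cord, matching the illumination as closely as possible, and measure spike probability and jitter at 0.1, 2 and 10 Hz. I'll base tagging on short, consistent latencies at a rate they follow, and draw no negative conclusion until light demonstrably fires units in the living animal.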